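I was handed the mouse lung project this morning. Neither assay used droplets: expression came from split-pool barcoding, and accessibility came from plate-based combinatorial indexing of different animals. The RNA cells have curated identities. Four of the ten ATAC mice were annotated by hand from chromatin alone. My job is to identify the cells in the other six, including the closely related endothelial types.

Most people would start by attaching a linear classifier to the shared latent layer and training it on the RNA identities. I expect that to achieve nothing or cost accuracy, particularly in GLUE, where even shared types suffer. Perhaps the space bends toward expression differences that chromatin does not follow, though that is conjecture. Changing the barcoding chemistry leaves me crossing the same gap between modalities, so here is my plan.

First, I will run GLUE without labels, giving it peaks, peak–gene links and counts. Binarizing both matrices offers no expected benefit and often hurts.

Second, I will look for paired lung data. A good set would make Bridge or paired GLUE attractive, but at only about a thousand ATAC features per cell, I would expect no advantage.

Third, I will freeze the embedding and label each ATAC cell by a vote of its 30 nearest RNA cells. This is my deliverable unless something beats it.

Fourth, I can challenge it with total loss = original loss + λ × RNA cross-entropy. Every weight, including zero, gets the same seeds and the same vote. I predict zero wins, but only my runs can give the margin.

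Fifth, I will pick λ on two annotated mice and evaluate on the other two, averaging recall over shared types. Supervision stays only if its gain exceeds the scatter across seeds. Tidier RNA clusters count for nothing here. Without those annotations, I would simply keep the default.

If scores are poor, I will use the annotated mice diagnostically, dropping types found in only one assay and then matching proportions. I will also correlate each type's expression with its gene activity across 2,000 variable genes, since weak agreement tends to accompany weak recall.

I would reconsider for another model, because scDML benefits from labels and scJoint is built around them.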